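A tiny effect per molecule becomes a large effect when there are enough molecules, and the most numerous solutes are usually those we think about least. Purified α-dioxygenases, enzymes that add oxygen to fatty acids, can lose much of their activity in ordinary concentrated phosphate buffer. We don't know the mechanism, but a good enzyme ends up looking poor.

With the antibiotic-cleaving enzyme KPC-2, we know a little more. Phosphate is a weak rival to the substrate and wins by numbers. The kinetic curves still fit beautifully, so the underestimate of efficiency passes unnoticed. Both measurements contain a contribution from the medium that nobody intended.

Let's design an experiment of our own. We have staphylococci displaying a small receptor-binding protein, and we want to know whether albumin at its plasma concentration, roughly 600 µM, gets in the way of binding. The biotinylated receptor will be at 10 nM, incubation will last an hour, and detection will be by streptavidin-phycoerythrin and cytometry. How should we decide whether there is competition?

Where the enzymes had phosphate, we have albumin, and our curves could look just as respectable while carrying its contribution. Here I must simply tell you the direction: concentrated albumin can make binders brighter. The evidence is narrow, and explanations such as crowding are untested. If we looked only for a drop, we could overlook competition masked by that brightening.

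Non-binders don't brighten, so they cannot supply our baseline. We need an unrelated protein that binds the same receptor and ignores albumin. Run it, the candidate and the negatives at 0, 10, 100, 300 and 600 µM, with receptor held constant. If both binders rise together over flat negatives, report retained binding. If the candidate sinks while the reference holds or rises, suspect competition.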